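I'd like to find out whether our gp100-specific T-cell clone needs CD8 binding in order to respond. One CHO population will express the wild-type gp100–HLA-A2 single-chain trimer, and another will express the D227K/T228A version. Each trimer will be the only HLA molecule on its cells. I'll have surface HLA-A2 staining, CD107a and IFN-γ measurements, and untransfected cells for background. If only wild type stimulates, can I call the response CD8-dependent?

The standard approach is to disable CD8 binding with D227K/T228A and read the loss of response, and its weakness is that silence can depend on what else the cell displays. A cognate trimer with those changes is silent alone, yet activates a hepatitis B-specific line when abundant nonstimulatory HLA-A2 shares the cell. That makes it a poor general-purpose nonactivating control. For that job, you would try V152E and verify it with your own T cells.

Your targets carry no other HLA-A2 to restore activation, and CD8 binding is exactly what you want to test. Your design therefore fits the question.

Match the two populations for surface HLA-A2, so that low expression cannot explain a weak response. Coculture each with the clone for three hours, include the untransfected cells, and compare CD107a and IFN-γ.

Go ahead with D227K/T228A. If wild type activates and the mutant stays at background, report that the response depends on CD8 binding under these conditions.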